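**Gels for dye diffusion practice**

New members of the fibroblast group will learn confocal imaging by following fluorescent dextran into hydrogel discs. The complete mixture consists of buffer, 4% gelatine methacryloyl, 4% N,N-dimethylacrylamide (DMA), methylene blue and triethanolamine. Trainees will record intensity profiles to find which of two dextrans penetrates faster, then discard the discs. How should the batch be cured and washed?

1. Check whether the mixture contains cells. Encapsulated NIH-3T3 fibroblasts call for low DMA and prompt curing at 4 °C, because the monomer kills them and cold lessens the harm. These discs contain none and need not match any cold-cured samples mechanically.
2. Cure the whole batch at room temperature under 625 nm light. Cooling would slow the reaction with no survival to gain.
3. Wash thoroughly in warm buffer as usual to clear leftover monomer and methylene blue, then add the dextran and begin imaging.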